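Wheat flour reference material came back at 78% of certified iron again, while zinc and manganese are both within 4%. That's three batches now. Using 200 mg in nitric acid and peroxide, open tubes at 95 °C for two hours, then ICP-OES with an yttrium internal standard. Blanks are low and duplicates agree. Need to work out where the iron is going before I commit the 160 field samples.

My best bet is that the iron is never fully dissolving. Open nitric acid and peroxide at 95 °C releases zinc and manganese easily, but can leave iron in undigested residue or mineral particles. Good duplicates fit that, and the other two recoveries largely exclude weighing, moisture and dilution errors. Check the certificate first, because a total iron value obtained with HF or neutron activation may include some that nitric acid cannot reach.

The other real possibility is measurement bias, from a faulty iron standard, poor background correction or a mismatch with the yttrium line. You can test that in an afternoon with existing digests. Compare 238.204 and 259.940 nm with and without yttrium correction, run an independent iron standard, and spike a digest to roughly double its iron. A low independent standard means remaking the calibration. Disagreeing lines mean checking the background points, and poor spike recovery calls for acid-matched standards or standard additions. If all three pass, it's the digestion. A spike added before digestion won't settle this, since dissolved iron can recover perfectly while native iron stays behind.

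Then digest the reference in triplicate by your current method and a hotter one. I'd use a closed microwave vessel with 200 mg, 5 ml nitric acid and 1 to 2 ml peroxide, held at 200 °C for 20 minutes. Without a microwave, predigest overnight in nitric acid, reflux at 120 to 125 °C for three to four hours in suitable tubes, and add the peroxide in portions after cooling. Low aluminium recovery, if it's certified, would point to mineral particles. If iron stays low, send the reference and a few samples to a lab equipped for HF.

Hold the 160 until you get about 90 to 110% in two separate batches, and don't scale up by the 78%, because field grain may behave differently. Include aluminium or titanium in that run too, since a stronger digest also releases iron from soil dust.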